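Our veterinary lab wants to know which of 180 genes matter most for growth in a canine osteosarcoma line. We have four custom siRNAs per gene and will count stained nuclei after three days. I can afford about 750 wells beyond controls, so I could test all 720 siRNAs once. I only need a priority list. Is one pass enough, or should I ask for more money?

Pool the four siRNAs for each gene and run two independent replicates. That costs 360 wells and can give a ranking as reproducible as averaging separate siRNAs. Your single pass leaves almost nothing for quality control or follow-up.

Use 5 nM of each, making 20 nM altogether. Set y = log2(count + 1), subtract the plate's library median, and divide by 1.4826 times those wells' median absolute deviation. Provided most genes have little effect, you can rank on each gene's mean score.

Put the leftover wells into different sequences, tested individually against the top genes. Off-target activity is the dominant error, and it survives any number of repeats, so even beautifully matched duplicates don't confirm a gene.

Experience with pools varies across labs, and dog cells may differ. Check by running some genes in both formats with matched replication, then correlating each with the mean of another vendor's independent siRNAs. Low correlations are normal. Change to singles only if bootstrapping over genes shows that they clearly do better.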